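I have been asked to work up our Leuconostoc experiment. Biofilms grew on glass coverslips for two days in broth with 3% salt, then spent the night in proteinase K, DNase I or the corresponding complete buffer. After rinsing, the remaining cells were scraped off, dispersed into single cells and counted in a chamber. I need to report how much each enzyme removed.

These numbers come from whatever stays attached through digestion and rinsing. If crystal violet supplied them, I would be wary, because protease, like periodate, can darken a biofilm, possibly by loosening cells without detaching them. DNase may be the only reagent that lowers staining, even in salty, two-day-old cultures.

But these cells were counted directly, so dye uptake cannot affect the result. I will divide each treated count by its buffer control, report the ratio with its uncertainty across independent cultures, and read a decrease as fewer attached cells.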